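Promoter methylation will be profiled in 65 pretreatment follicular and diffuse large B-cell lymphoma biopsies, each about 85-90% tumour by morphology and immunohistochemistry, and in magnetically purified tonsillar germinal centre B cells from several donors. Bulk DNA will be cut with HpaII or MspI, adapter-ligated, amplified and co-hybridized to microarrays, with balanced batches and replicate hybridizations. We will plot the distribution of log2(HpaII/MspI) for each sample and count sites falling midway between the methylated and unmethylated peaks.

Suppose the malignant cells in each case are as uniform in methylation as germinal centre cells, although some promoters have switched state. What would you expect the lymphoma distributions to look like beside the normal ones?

Uniform cells should give two peaks in lymphomas, just as in germinal centre cells, with methylated sites at low ratios, unmethylated sites at high ratios and relatively few between. A promoter that switches throughout the tumour moves from one peak to the other.

The 10-15% of non-tumour cells could fill the valley only if they differed from the tumour at many sites and shifted those signals far enough. Most promoters share their state across these cell types and will not move. Where only the tumour is unmethylated, the ratio falls by roughly 0.2 log2 units, which is negligible. Where only the tumour is methylated, the logarithm magnifies the shift, but the signal still lies roughly three units below the unmethylated peak, somewhat less with background. That minority of sites may form a shoulder on the methylated peak and add a few intermediate counts.

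The lymphoma distributions should therefore remain clearly bimodal and resemble the normal ones, with somewhat different peak heights and no large accumulation of sites midway.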